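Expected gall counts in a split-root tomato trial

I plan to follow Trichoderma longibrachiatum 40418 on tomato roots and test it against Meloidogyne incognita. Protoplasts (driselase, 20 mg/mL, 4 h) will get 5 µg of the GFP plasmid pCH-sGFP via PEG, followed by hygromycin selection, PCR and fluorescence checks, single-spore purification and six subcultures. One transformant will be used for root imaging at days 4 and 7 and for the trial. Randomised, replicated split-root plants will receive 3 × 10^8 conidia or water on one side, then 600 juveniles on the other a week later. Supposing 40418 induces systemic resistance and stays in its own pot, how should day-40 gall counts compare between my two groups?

The trial uses a single GFP transformant, so I would ask whether it still behaves like its parent. PEG transformation usually integrates DNA at random, which could disrupt a gene, and making GFP has a small metabolic cost. To change your result, though, the damage would have to largely abolish root colonisation or the elicitation of plant defences. Few insertions would do that, and GFP is generally well tolerated by Trichoderma. A serious growth or sporulation defect would also be evident over six subcultures, and your imaging at days 4 and 7 will show colonisation directly. The transformant is a reasonable stand-in for 40418.

You should therefore see fewer galls on the nematode-inoculated side of Trichoderma-treated plants than on the same side of water controls. A week is enough to prime defences in the distant roots, so fewer of the 600 juveniles should establish feeding sites. Expect partial protection at day 40, with some galls remaining. Because the fungus stays in its own pot, the reduction reflects an effect transmitted through the plant.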